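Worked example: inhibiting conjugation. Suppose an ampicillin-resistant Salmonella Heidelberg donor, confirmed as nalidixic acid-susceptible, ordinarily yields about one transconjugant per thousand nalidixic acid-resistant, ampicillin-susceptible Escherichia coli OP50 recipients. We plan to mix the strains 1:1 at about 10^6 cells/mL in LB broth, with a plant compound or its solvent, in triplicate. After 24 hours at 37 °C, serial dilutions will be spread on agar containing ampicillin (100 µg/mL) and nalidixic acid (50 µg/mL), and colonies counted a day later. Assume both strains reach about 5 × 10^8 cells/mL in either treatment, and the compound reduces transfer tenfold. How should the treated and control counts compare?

Let's put numbers on the signal first. One transconjugant per thousand recipients, at 5 × 10^8 recipients per mL, gives about 5 × 10^5 per mL. A tenfold reduction gives 5 × 10^4. Both parents reach the same density in either treatment, so growth inhibition does not explain a difference.

Could spontaneous mutants fill the double-antibiotic plates? The easiest route is a donor acquiring nalidixic acid resistance through a gyrase mutation. At a rough frequency of 10^-9 to 10^-7, we would have at most about 50 per mL, a thousandth of the treated signal. Recipients mutating to withstand 100 µg/mL ampicillin should be rarer still. We would need tens of thousands per mL to compress the ratio appreciably, so this is not a realistic explanation.

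Could mating continue on the agar after we dilute away the compound? That matters most when dense mixtures are plated. Here we will count at hundredfold to thousandfold dilutions, spreading at most about 5 × 10^5 cells of each parent over a whole plate, so few will touch. Nalidixic acid also inhibits DNA transfer from susceptible donors, while ampicillin acts against the recipients. Plate mating should contribute little beside the transconjugants already present.

We should therefore see about tenfold fewer colonies with the compound, corresponding to roughly 5 × 10^4 CFU/mL against 5 × 10^5 in the solvent control. Spreading 100 µL of the hundredfold dilution should give about 50 treated colonies and 500 control colonies, with the control more conveniently counted at the thousandfold dilution, where it gives about 50.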